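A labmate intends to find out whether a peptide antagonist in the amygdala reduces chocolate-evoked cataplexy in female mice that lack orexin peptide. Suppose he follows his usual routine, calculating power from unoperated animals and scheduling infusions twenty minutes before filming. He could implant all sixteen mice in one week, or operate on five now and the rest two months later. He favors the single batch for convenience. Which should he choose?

The split schedule is better, provided he uses the first five to decide how many more he needs.

His calculation assumes that attacks will survive the delivery procedure. They stay frequent after intraperitoneal saline, but in male mice lacking both orexin receptors, pontine cannulation plus vehicle can nearly abolish them. The cause is unresolved. With a different target, sex and line, his loss may be much smaller, but a single batch would commit every animal before he found out.

He should choose five mice with consistent attacks and film them before surgery, after recovery without infusion, and after vehicle. Each stage should ideally have two sessions, with the same chocolate access and with wheel running scored. If only infusion lowers the count, he can try a longer delay before filming. If the implant does, he can try smaller cannulas. These are unproven adjustments, so he must count again afterward.

He should take the split schedule and size a within-mouse comparison of drug and vehicle from the measured vehicle rate, changing route if that rate stays near zero.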